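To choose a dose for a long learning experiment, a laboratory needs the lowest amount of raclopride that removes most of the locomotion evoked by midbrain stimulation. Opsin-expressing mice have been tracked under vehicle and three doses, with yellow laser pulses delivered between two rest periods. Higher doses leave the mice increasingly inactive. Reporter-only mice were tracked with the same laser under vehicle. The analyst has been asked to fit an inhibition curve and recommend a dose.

The usual approach plots the opsin animals' light-evoked rise against dose, but this assumes that the reaction to light delivery stays constant as dose increases. If drugged mice begin reacting to the laser itself, the curve understates blockade and may prompt an unnecessarily high dose.

At dose d, write baseline movement as B(d). During illumination, a reporter mouse moves at B(d) + N(d), where N is the nonspecific response. An opsin mouse moves at B(d) + N(d) + S(d). The dose decision concerns S, yet subtracting baseline leaves N + S. Rest periods contain no information about N, and the existing controls supply only N(0). An apparent resistant plateau could therefore consist entirely of N(d).

Recovering S requires the following steps.

1. Test both groups under vehicle and every candidate dose. Counterbalance order, allow washout, and match power, timing and laser history, using fresh cohorts if necessary. Size the groups from pilot variability in the contrast in step 5.
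2. Calculate each session's Δ as illuminated minus baseline distance per minute. Dividing by a shrinking baseline would distort the curve.
3. Plot reporter Δ against dose first. This estimates N(d), which averaging across doses could obscure.
4. Calculate S(d) = mean Δ(opsin, d) − mean Δ(reporter, d), with confidence intervals.
5. Test attenuation using S(d) − S(0). Provided S(0) is clearly positive, fit the fraction blocked, 1 − S(d)/S(0), resampling whole mice for uncertainty.
6. Choose the lowest dose that reliably meets the blockade target. Describe a resistant component only where S(d) is reliably above zero, and treat wide intervals as inconclusive.

This artefact has support from just one drug, dose and setup, so the shape of N(d) must be measured. Until drugged reporters are available, the analyst should report that the remaining movement may be nonspecific and that any dose recommendation is provisional.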